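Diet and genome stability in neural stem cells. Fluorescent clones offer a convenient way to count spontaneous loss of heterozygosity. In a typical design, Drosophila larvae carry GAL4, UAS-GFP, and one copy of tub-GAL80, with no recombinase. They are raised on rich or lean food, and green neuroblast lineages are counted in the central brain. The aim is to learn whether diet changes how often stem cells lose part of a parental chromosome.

A central brain neuroblast can found a green lineage while its tub-GAL80 transgene remains intact, simply by switching it off heritably. A count of green clones therefore combines genetic loss with silencing. Richer food can raise this background, so an apparent effect on genome stability could appear without any change in DNA. The mechanism is unknown and rates differ among insertions, so the contribution must be measured in the stock being used.

Place a GAL4-independent marker close to tub-GAL80 on the same arm, and image it in a separate channel. With diet concealed, classify every green lineage as retaining or lacking the marker. Count only those lacking it as evidence that the segment was lost. Report both classes per lobe for each diet, including lobes without clones, and hold insertion, GAL4 dose, developmental stage, temperature, and genetic background constant.

Testing for GAL80 RNA will not settle the matter, since both routes remove the transcript. Nor can an absence of clones in gonads or wing discs validate the assay, because those tissues show little or none of this background.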